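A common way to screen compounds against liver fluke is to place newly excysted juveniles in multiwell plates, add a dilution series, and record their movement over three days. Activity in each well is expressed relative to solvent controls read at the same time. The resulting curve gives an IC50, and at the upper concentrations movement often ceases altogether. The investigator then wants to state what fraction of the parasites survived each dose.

Report the curve as motility inhibition, and leave survival "not determined" until viability has been tested independently. The reason follows from what a well contains.

Suppose that N flukes comprise M moving, P paralysed but living, and D dead individuals. True survival is (M + P)/N. A camera sees only M and the sum P + D, so equating stillness with death understates survival by P/N. When M is zero, survival could be anywhere from 0% to 100%.

The IC50 cannot supply P, because paralysis and death lower movement alike. Juveniles can remain alive for days at about a thousand times that concentration. Repeating the recording merely measures the same sum again.

Separating P from D requires a signal from enzyme activity and membrane integrity. Wash the same flukes three times in warm phosphate-buffered saline, then incubate with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in darkness. Solvent controls should appear green and killed controls red. Viability is then 100 × green-only flukes / flukes examined, with ambiguous individuals listed separately.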